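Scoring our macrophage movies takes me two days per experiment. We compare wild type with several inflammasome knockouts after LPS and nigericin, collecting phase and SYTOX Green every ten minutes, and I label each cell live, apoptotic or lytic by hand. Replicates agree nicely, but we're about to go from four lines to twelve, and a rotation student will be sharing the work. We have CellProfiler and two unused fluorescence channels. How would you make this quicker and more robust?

I'd add a nuclear stain and an apoptosis reporter, then let CellProfiler classify cells by which signal appears first. Fluorescence is much easier to automate than phase morphology and depends less on who is scoring.

1. Label all nuclei with a far-red live stain, such as SiR-DNA at 250 to 500 nM for one to two hours. Put a red caspase-3/7 reporter in the other channel, checking that your filters separate them. Confirm once that dyes and illumination don't alter SYTOX kinetics.

2. Segment nuclei with IdentifyPrimaryObjects, measure both death signals with MeasureObjectIntensity and link frames with TrackObjects. Plating at 50 to 70% confluence makes tracking easier.

3. Apply fixed rules to the exported tracks with a short script. Call cells apoptotic if caspase signal precedes SYTOX by at least two frames, lytic if SYTOX comes first, simultaneously or alone, and live if neither appears. Check that cutoff against wild-type lags, flag closer calls as ambiguous, and record secondary lysis separately. Order matters because pyroptotic cells can also activate caspase-3/7. If many calls are ambiguous, image every five minutes.

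4. Set thresholds from controls on every plate, using LPS alone, wild type with LPS and nigericin, and staurosporine. Use the starting cell count as the denominator and report lost tracks, since dead cells can detach.

5. If any lines lack functional GSDMD, check the trigger before trusting your hand labels. Nigericin can swell these cells despite active apoptotic caspases, probably osmotically, and caspase signal may barely precede SYTOX, so apoptosis gets undercounted. Using 5 mM ATP should give clearer shapes and timing. This varies between labs, so compare both triggers once, with MCC950 controls to reveal NLRP3-independent swelling or blebbing.

6. Validate against a few hundred hand-scored cells, including knockouts that switch to apoptosis. Have the student score the same blinded set, aim for about 90% agreement in each class, then lock the pipeline and spot-check each run.

If the caspase reporter is dim, red annexin V is a good alternative with sufficient calcium, though it also labels lysed cells, so keep the timing rule. If tracking proves unreliable, per-frame counts of SYTOX-positive and caspase-only cells may be enough to compare lines. For existing movies, try Cellpose segmentation with a CellProfiler Analyst classifier trained on your labels, though it will inherit any bias from nigericin swelling.

With twelve lines, vary well positions between replicates and record trigger addition times, since pipetting delays can resemble kinetic differences.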